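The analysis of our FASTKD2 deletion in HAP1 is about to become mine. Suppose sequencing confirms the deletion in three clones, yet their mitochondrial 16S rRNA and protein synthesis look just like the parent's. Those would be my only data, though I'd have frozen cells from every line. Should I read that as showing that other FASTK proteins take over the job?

Before explaining why the loss did nothing, I need to know that anything was lost. Wild-type HAP1 can have no detectable FASTKD2 mRNA or protein. Other laboratories' stocks express it, and nobody knows why they differ, so only our own parent can answer this.

I'll thaw it and test all six family members by RT-PCR and immunoblot, using 143B as the FASTKD2-positive control. I'll load both whole-cell lysate and extracted mitochondria, and probe mtHSP70 for loading.

If 143B is blank too, I have an assay to fix. If 143B is positive and our parent is blank, I've compared cells that all lack the protein, which says nothing about relatives taking over. My first move then would be to try the deletion in an expressing stock.

If the parent has FASTKD2 and the clones don't, the loss is real. I'd then compare relatives and related machinery across the lines, looking for rises or falls that recur in independent clones. Testing overlap would take single and double knockouts. For now, I'll leave compensation out of the write-up and run the blots.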